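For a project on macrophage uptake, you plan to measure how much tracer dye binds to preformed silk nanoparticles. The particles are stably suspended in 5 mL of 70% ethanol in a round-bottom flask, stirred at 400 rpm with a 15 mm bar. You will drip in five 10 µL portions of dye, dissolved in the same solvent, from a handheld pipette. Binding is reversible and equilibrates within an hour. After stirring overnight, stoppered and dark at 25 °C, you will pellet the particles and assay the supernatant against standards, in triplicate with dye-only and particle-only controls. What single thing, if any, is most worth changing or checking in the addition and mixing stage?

I'm adding 50 µL to 5 mL, so the volume rises by about 1%. Since the dye is in the same 70% ethanol, there is no local change in solvent quality to precipitate it or destabilise the silk.

Each drop will briefly create a patch of concentrated dye, and nearby particles could take up more than their share. That would matter if binding were irreversible, but here it is reversible and equilibrates within an hour. Overnight stirring gives many times that long for the dye to redistribute, so drip rate, drop position and the spacing of portions should leave no mark on the final bound fraction. A 15 mm bar at 400 rpm should mix this volume within seconds anyway, and it is hardly severe shear for a stable nanoparticle suspension.

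Equilibration can't correct the total amount delivered, so I should consider pipetting. Aqueous ethanol is volatile and wets tips, making 10 µL transfers somewhat less accurate than with water. With ordinary technique I would estimate errors of a few percent. The random part partly averages out over five portions and shows up in the triplicates, while a consistent delivery bias is shared by the dye-only controls, which tell me how much dye actually arrived.

The stopper limits overnight evaporation, and darkness prevents photobleaching. Dye lost to the glass or stir bar would appear as low recovery in the dye-only controls, and any background released from the silk during stirring would appear in the particle-only controls.

I find nothing in the addition and mixing stage that poses an appreciable risk to the binding measurement, so I would go ahead as written.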